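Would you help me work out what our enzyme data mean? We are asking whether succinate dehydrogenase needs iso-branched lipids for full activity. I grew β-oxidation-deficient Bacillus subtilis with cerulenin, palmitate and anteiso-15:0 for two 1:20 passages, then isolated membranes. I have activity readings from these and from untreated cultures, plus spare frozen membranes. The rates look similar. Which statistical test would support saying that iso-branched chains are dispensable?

An equivalence test fits, but your conclusion first requires showing that the iso-branched chains were gone. If they persisted, similar rates would say little about whether the enzyme needs them. A 400-fold dilution accounts for old chains while overlooking any made despite cerulenin.

Start with your spare membranes. Prepare fatty acid methyl esters and measure the iso-branched species and anteiso-17:0 by GC/MS, having decided beforehand how much residue your claim can tolerate.

If too much remains, grow new cultures and expect roughly five to eight passages for adaptation and clearance. Support for that number is narrow, so profile every passage and harvest according to the results. Titrate the cerulenin, add it fresh, and include an inhibited culture without fatty acids at each transfer. Growth there exposes a failed block, though only the chemical analysis can show clearance.

Assay independent preparations of verified membranes, set an acceptable activity difference in advance, and check whether the 90% confidence interval for the difference lies within those bounds. Report the measured residue or detection limit beside your conclusion.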